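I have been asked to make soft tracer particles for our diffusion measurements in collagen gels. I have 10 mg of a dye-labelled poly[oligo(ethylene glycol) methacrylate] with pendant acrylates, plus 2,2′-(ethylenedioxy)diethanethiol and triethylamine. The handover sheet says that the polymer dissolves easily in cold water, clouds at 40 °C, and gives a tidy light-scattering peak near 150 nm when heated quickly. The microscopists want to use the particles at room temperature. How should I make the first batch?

My first instinct is to mix everything in water and heat it. But that tidy peak only tells me that the chains collapse. They may leave the water-soluble dithiol and amine outside as they do, and I would hand over aggregates that dissolve on the way to the microscope. Nor can I count on dithiol diffusing in afterwards.

What matters most is having the reagents beside the acrylates as the particles form. I will therefore dissolve all three components together in tetrahydrofuran (THF) and drip that into hot water.

1. I will measure the acrylate content by NMR. Moles of dithiol should equal 0.5 × polymer mass × moles of acrylate per gram. If I find 0.20 mmol/g, I need 1.0 µmol, or 0.18 mg.
2. I will preheat 60 mL of deionized water to 70 °C, giving three volumes per volume of THF. Saline would enlarge the particles.
3. I will dissolve the polymer in 20 mL of THF, add the dithiol from a 1 mg/mL THF stock, and finish with catalytic triethylamine.
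4. Before it has time to react, I will drip this into the vigorously stirred water. THF boils at 66 °C, so the flask stays vented in the hood.
5. I will keep it at 70 °C for two hours, allowing about an hour for the THF to leave.

Then I need size and scattering intensity while hot, at room temperature, and after reheating. Real nanogels will swell and shrink back. If scattering drops to background, I will repeat the NMR and vary the dithiol and amine. I should also request cryogenic electron microscopy, since each apparent tracer could be a cluster.

This recipe rests on one copolymer, and the trapping explanation is unmeasured, so my own cooling check decides whether I hand over the batch.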